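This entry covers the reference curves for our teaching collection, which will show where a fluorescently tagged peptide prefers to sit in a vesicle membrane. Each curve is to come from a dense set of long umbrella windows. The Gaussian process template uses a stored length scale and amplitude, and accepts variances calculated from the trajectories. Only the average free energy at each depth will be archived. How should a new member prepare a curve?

1. Load the stored kernel values. Fixed noise ruins peptide–membrane profiles when the kernel is learned, by collapsing its length scale, but a stored length scale cannot move.
2. Enter the histogram and mean force variances as the noise. With a preset kernel and this much data, they give an accurate mean, so there is no need to infer them.
3. Fit all the windows and archive the mean curve. The template's error bars respond little to added data, but the collection does not use them, so accept the standard fit.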